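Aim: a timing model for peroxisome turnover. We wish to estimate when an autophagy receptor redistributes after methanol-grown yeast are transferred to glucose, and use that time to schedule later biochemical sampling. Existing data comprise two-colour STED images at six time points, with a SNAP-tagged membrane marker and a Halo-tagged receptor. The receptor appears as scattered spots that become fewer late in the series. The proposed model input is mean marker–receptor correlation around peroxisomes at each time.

Spotty images arise when a protein is scarce, only some copies bind dye, and STED collects few photons from each small region. The spots reveal general location, while their profile is largely chance. Since observed r ≈ true r × √(q1 × q2), where q is each channel's fraction of real variance, receptor loss alone can produce a falling curve. A model fitted to it could time depletion instead of redistribution.

We will therefore reacquire the series before fitting. The marker will receive Halo, the denser-labelling tag, and be imaged by STED with silicon rhodamine. The receptor will be fused to GFP and imaged confocally first. This choice rests on signal quality rather than measured bias, so we will pilot the weakest time point.

Using registered images and matched cultures, we will calculate Pearson's r along each STED contour and compare it with circularly shifted profiles. We will also track receptor intensity on exposed membrane and at contacts. Sampling times will be chosen only where these measures support redistribution. Near-zero values from dim organelles, or those below about 250 nm, will be treated as inconclusive.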